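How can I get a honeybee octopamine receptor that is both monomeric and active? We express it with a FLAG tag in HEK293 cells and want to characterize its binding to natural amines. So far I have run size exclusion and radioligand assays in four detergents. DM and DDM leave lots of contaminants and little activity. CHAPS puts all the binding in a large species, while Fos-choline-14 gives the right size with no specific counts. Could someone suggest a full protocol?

Your last two detergents complement each other, so combine them, with Fos-choline-14 at least equal to CHAPS by weight from extraction through the final column.

Resist making CHAPS the main ingredient just because it gave you activity. At a four- to fivefold excess, you should expect oligomers or aggregates again. You also have no need to reach its critical micelle concentration, roughly 0.5%. Fos-choline-14 makes the micelles, and a small addition of CHAPS protects binding.

1. Base all purification buffers on 50 mM HEPES (pH 7.4), 500 mM NaCl and 1 µM of a ligand for your receptor. Start cholesteryl hemisuccinate (CHS) at one tenth of the detergent weight.
2. Suspend membranes at 2 mg/mL protein with **0.25% Fos-choline-14, 0.1% CHAPS** (w/v) and 1 mM PMSF. Leave them for five minutes at room temperature, then spin for 45 minutes at 100,000 × g.
3. Purify the supernatant on anti-FLAG resin and then by size exclusion, using **0.1% of each detergent** for both. Keep the monomer fractions.
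4. Measure the particles by negative-stain EM, since oligomers can look uniform and bind well too.
5. For saturation binding, dilute an aliquot into 0.1% CHAPS with 0.01% CHS. This buffer is only for the assay. After incubation with radioligand, precipitate with gamma globulin and PEG, then filter.
6. Calculate the apparent active fraction as Bmax (pmol/mg) × mass (kDa) / 1,000,000. It may be only around a tenth.
7. Compare your affinities with those in the HEK293 membranes. If you need evidence of signaling, reconstitute into nanodiscs and test G protein activation against empty discs.

The recipe was developed for one receptor, melatonin MT1, so yours may need adjusting. In that case, leave Fos-choline-14 alone, titrate CHAPS and take the lowest level at which the monomer fraction keeps its binding.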